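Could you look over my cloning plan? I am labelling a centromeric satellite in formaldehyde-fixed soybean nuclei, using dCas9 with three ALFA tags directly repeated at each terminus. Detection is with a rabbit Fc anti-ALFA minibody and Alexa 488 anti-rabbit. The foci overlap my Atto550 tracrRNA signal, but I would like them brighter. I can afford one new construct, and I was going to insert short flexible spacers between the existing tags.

Spend that construct on more tags. Short spacers alone make no measurable difference, whereas going from six tags in total to twelve should roughly double your signal with this detection system.

First, order dCas9 flanked by six ALFA copies on each side, with a histidine tag at the very C terminus. You can include five-residue glycine-serine spacers, as they belong to the established design. Resist doubling again, because twelve per side gives poorer labelling and more background.

Second, stain with the old and new proteins in parallel at the same concentration. Use minibody at 1:500 and then secondary at 1:100, each for one hour at 37°C and each followed by PBS washes. Include a slide without guide.

Third, measure 25 to 50 nuclei per protein. Subtract the nuclear background in each channel, then divide green focus intensity by red. Inspect the absolute intensities as well, since the ratio can conceal weak DNA binding.

This check matters because the expected gain rests on just one abundant plant repeat, and your satellite may behave differently.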